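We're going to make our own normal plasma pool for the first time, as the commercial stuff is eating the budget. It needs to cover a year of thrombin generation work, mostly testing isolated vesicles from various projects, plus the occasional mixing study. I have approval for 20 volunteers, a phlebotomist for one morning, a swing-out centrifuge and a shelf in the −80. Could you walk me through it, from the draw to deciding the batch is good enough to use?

Aim for a double-spun pool frozen within four hours, since residual platelets are the main threat to vesicle work. About 50 mL of blood each should yield 400 mL overall, or roughly 45 full plates. Choose healthy donors of both sexes, excluding pregnancy, oestrogens, anticoagulants, recent aspirin or NSAIDs and clotting disorders. Ask them to avoid a fatty breakfast.

Use low-contact-activation tubes, such as Sarstedt Monovette, to help keep blanks flat. Plastic tubes can differ, so test yours beforehand. Draw into 3.2% citrate with a 21-gauge needle and light tourniquet, discarding the first tube. Keep tubes at room temperature and start spinning batches within an hour, at 2,500 g for 15 minutes with the brake low. Transfer the plasma, leaving a centimetre above the cells, and repeat. Reject haemolysed, lipaemic or clotted donations, and check individual PT and APTT before pooling if possible.

Mix equal volumes gently in plastic, aliquot into prelabelled tubes in single-run amounts, including small ones for mixing studies, and freeze quickly. Thaw once, for about five minutes at 37 °C.

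Accept it if prefreeze platelets are well below 10 × 10⁹/L, PT, APTT and fibrinogen are normal, and lupus anticoagulant is negative. Mixing studies also need factor levels near 100%. Over three runs alongside your commercial plasma, look for peak and ETP CVs below about 10 to 15%, a flat or very late blank, and a clear vesicle dose response. If background is high, spin thawed aliquots at 20,000 g for 30 minutes.

Where vesicles will be the only trigger, weak samples often need tissue factor pathway inhibitor blocked to finish their curves. Treat just that day's plasma with inhibitory antibodies (start at 100 µg/mL, 15 minutes at 37 °C), without corn trypsin inhibitor. Confirm complete healthy-donor curves and treated blanks that stay flat for 90 minutes.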